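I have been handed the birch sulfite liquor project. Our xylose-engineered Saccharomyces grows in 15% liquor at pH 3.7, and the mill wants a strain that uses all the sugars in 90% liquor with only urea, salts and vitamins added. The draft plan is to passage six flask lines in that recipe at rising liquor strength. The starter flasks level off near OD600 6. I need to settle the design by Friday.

This yeast takes hexoses first, then acetate, then xylose, so a low plateau can mean it never reached the xylose. Passaging such cultures probably rewards survival and short lag alone. I could spend months breeding a tolerant strain that leaves xylose behind.

So I will give four lines 10 g/L yeast extract, letting them grow dense and enter the xylose phase, and keep two on the mill's recipe. That split is a judgment call. Some extract-evolved isolates should still consume xylose when returned to urea and minerals.

I will buffer with 50 mM potassium hydrogen phthalate and add 20 g/L xylose below 30% liquor, then 10 g/L up to 50%. Every passage restarts at OD600 0.1 or less, because crowded cells withstand inhibitors without adapting. I will check xylose before transferring and strengthen the liquor when lag and density stop improving.

Some isolates may depend on the extract, so all get screened in the mill's recipe, ranked by residual xylose and biomass before lag. The evidence is narrow, and my two mineral lines will show whether enrichment mattered here.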